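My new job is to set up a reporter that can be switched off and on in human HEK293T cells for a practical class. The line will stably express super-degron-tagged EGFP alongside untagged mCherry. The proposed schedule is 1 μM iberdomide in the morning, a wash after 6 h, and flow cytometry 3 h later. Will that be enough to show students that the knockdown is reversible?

A rise at 3 h wouldn't tell me that recovery lasts. In cultured mouse cells with wild-type cereblon, tagged EGFP shows that very rise after 0.1 or 1 μM is removed, then declines at 6 h. Dropping to 10 nM avoids this there, costs little speed, and brings back about 70% of the signal for at least a day. My cells are human, though, and I can't count on either pattern carrying over.

So I need a rehearsal with vehicle, 10 nM and 1 μM, each given for 6 h and washed off identically. I'll sample immediately and after 3, 6 and 24 h. I'll plot green and red separately, since a ratio would hide which one moved.

Should 10 nM give a second decline, I'll explore 1 and 3 nM. Should it be too weak while 1 μM works, I'll take 30 and 100 nM through the full schedule. That search may or may not help.

If both starting doses deplete and recover durably, I'll pick the deeper knockdown. If only 10 nM does, the class gets 10 nM.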